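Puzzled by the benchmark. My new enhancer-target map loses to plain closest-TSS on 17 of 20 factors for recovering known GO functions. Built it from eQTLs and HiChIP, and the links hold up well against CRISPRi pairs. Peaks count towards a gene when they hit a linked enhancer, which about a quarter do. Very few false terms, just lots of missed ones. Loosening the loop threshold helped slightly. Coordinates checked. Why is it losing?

It is most likely losing on coverage. You discard three quarters of the peaks while closest-TSS uses them all, and GO enrichment tolerates some wrong assignments better than many missing genes. Few false terms, good CRISPRi agreement and the gain from looser loops all fit accurate but sparse links. Use your links where they exist and the nearest gene everywhere else.

- Unlinked distal peaks contribute nothing. HiChIP resolves short-range contacts poorly, and eQTLs are depleted at constrained genes, so many real enhancers have no link. Give all these peaks their nearest TSS, with no distance cap. Flag them as fallback assignments, since they help enrichment but are weak evidence for any single target.
- Promoter peaks may be getting dropped. As described, a peak on a TSS only counts if it also hits a linked enhancer. Assign peaks within 5 kb of a TSS directly to that gene.
- The test may use the wrong background. Restrict it to genes your rules can reach, and adjust for assigned locus length, as ChIP-Enrich and Poly-Enrich do.

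The quickest check is to run closest-TSS on only the quarter of peaks your map uses. If its advantage vanishes, coverage explains the gap. Then add promoters and the distal fallback in turn, tuning on a few factors and evaluating on the rest. Expect any lead to be modest once both methods include promoters.

If closest-TSS still wins on identical peaks, check the background and whether your links match the ChIP cell types. Should the hybrid only tie, use genes responding to factor knockdown as a sharper benchmark than GO.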